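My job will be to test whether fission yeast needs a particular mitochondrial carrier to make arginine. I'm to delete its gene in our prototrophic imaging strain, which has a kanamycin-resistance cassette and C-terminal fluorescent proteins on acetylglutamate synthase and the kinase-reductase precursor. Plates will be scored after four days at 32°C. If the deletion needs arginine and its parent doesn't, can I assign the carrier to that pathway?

I'd be adding a mutation to cells in which two potentially associated enzymes already carry extra bulk. Appendages can loosen native contacts, and whether that matters depends on what else has changed. Having the same tags on both sides doesn't make the comparison fair. Histidine-tagged ubiquitin, after all, can be attached poorly to one protein and normally to another by the same enzyme.

My parent could be the tolerant case and my mutant the sensitive one. I'd then call the carrier necessary when only the encumbered enzymes need it.

In budding yeast, separately harmless C-terminal tags on the corresponding proteins, Arg2 and Arg5,6, can jointly cause arginine auxotrophy, probably by unsettling an assembly. Cleavage should leave Arg2's partner untagged, so I can't reason my way to safety from binding partners. Deleting the carrier gene SAM5 even changes which pair fails. For fission yeast, this remains a suspicion to test.

I'll make the deletion in untagged, both single-tagged and double-tagged cells, keeping independent isolates. I'll spot washed tenfold dilutions beside their parents on rich medium and on minimal medium with and without arginine. I'll call the carrier necessary only if the untagged deletion also needs arginine.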